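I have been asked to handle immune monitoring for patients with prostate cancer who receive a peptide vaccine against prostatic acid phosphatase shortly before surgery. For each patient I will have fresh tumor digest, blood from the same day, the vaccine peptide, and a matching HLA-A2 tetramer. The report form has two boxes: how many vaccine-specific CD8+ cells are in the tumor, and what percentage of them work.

Above all, I must report tetramer and peptide-induced IFN-γ frequencies side by side, treating neither as the total. Freshly primed, self-reactive tumor cells of the CD8 lineage can miss tetramer staining yet answer abundant peptide, inflating any "percentage working." That evidence comes from one mouse model, so I will check each patient by dividing tetramer frequency by IFN-γ frequency after background subtraction. A ratio below one in tumor but near one in blood suggests undercounting. For function, I will compare peptide sensitivity, IFN-γ per responder, and CD107a exposure between the tissues.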